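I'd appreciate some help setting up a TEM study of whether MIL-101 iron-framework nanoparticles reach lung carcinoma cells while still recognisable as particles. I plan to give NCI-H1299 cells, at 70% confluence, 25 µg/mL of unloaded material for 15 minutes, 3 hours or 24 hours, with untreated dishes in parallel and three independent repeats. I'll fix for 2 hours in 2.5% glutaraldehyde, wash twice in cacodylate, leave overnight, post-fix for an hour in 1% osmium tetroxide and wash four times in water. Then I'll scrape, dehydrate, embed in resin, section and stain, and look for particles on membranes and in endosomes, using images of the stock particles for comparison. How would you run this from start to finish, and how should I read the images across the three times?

If this study misled you despite clean untreated cells and good stock images, the likeliest culprit would be something that happened only to exposed, processed particles. Washing could strip them from membranes and understate early attachment. However, glutaraldehyde crosslinks their adsorbed proteins to the cell surface before the repeated washes, and endosomal particles are enclosed. Losses should mainly affect loosely settled material, and would have to be nearly complete to hide attachment.

The other blind spot is chemical change. Iron MIL-101 can lose linker and crystallinity in medium or aqueous processing, which your stock never experiences. Complete dissolution would give a false negative, but iron is poorly soluble near neutral pH and tends to remain as dense phosphate or oxide material, often retaining the particle outline. That limits claims about an intact framework much more than claims about recognisable particles. Embedding fresh and medium-incubated particles in agarose and processing them alongside would check this.

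I would run your plan essentially as written. Disperse the stock freshly, image it, and stagger dosing so that dishes finish together. Rinse once gently, fix in cacodylate-buffered glutaraldehyde, and keep the overnight hold cold and identical throughout. After osmium and the water washes, scrape, pellet, dehydrate, embed and cut at roughly 70 nm. Keep some sections unstained to exclude stain precipitate, and confirm iron by EDX if available. Score surface and vesicular particles separately in systematically sampled cell profiles.

Expect sparse, mainly surface particles at 15 minutes, endosomal particles by 3 hours, and larger accumulations in late endosomes or lysosomes at 24 hours, possibly with eroded edges. Sectioning alone makes some look smaller, and apparent vesicles near the surface may be membrane folds. Dense bodies matching the stock, enclosed well inside treated cells and absent from controls, would show arrival as recognisable particles. Retained crystallinity would need diffraction evidence.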